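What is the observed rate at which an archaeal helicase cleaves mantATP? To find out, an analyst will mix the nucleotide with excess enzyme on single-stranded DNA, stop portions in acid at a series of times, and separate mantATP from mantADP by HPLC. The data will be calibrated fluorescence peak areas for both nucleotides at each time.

Relying on one analog can mislead when fluorescence is read on the enzyme, because the signal sums each state's population times its brightness, and a step may leave that sum unchanged.

Here, however, acid frees all nucleotide before detection. The diphosphate peak therefore gives D = bound product + free product, and the triphosphate peak gives the remainder, T. It follows that the cleaved fraction is f = D/(D + T), whatever the label senses on the protein.

For a single-exponential course, fit f = A(1 − exp(−kt)). Use mantATP alone and report k as its observed cleavage rate.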